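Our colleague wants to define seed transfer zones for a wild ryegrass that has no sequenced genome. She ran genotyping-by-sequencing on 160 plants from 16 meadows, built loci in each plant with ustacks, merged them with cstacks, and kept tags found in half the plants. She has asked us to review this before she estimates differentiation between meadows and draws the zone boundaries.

Each ustacks consensus already represents a whole locus, so consensuses can themselves be clustered across plants. That matters because cstacks can silently lose most shared tags, especially deeply sequenced ones, leaving fewer markers to support her zones. She should label the consensuses by plant, pool them, and rerun ustacks with `-m 1`. After keeping tags present in half the plants, she should collapse those at least 98% identical, since alleles left as separate references hide SNPs. Gains vary, so she should compare both catalogs, then align reads, call SNPs and estimate differentiation.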